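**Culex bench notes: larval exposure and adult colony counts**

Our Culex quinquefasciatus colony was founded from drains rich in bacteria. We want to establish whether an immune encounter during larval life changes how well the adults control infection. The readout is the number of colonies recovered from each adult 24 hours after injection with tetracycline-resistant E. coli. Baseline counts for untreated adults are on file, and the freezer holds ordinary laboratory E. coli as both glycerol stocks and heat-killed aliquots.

1. **Give the larvae live E. coli.** Killed aliquots may leave adults unprotected, apparently because the stimulus must remain through metamorphosis. The evidence is limited to Anopheles, so check it here using step 3.
2. **Start with 69 nL containing about 34,000 viable cells per early fourth instar.** Inject the mesothorax and plate each inoculum, since turbidity is unreliable. Dose equals colonies × dilution factor × injected volume ÷ plated volume, in matching units.
3. **Run untreated, sterile LB, heat-killed and bead groups alongside.** Use 1 µm carboxylate-modified microspheres at 0.2% solids in PBS, which persist without infecting. If neither beads nor live cells help, check delivery first.
4. **Confirm that the larval strain is tetracycline-sensitive.** Challenge adults at five days old and plate on tetracycline, so that leftover bacteria cannot inflate counts.
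5. **Reserve unchallenged adults for plain agar and hemocyte counts.** Carryover or elevated hemocytes means you should report transstadial immune activation instead of strict priming.
6. **Complete at least three trials with ten adults per sex and treatment.** Model both factors and their interaction, because the sexes may respond differently.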